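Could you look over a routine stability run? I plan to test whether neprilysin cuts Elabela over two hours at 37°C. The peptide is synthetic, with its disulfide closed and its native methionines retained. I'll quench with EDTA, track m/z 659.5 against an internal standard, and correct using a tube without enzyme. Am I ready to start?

Your readout sees only the starting state, and when material enters a state that a probe misses, the kinetics can mislead. Photoelectron spectroscopists can overlook a slow intermediate, perhaps because their pulse cannot ionize it, and infer too fast a reaction.

Your hidden state is oxidized Elabela. It is uncut but heavier, so you would report its formation as proteolysis, and it can amount to almost half the peptide in two hours.

Change the acquisition first. Your control tube may not reproduce the oxidation, which may depend on the enzyme stock. Run full scans of the initial and final samples, checking 662.1 and 664.8. Record every full-length form in each aliquot, and add their areas to the unmodified peptide's before dividing by the standard.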